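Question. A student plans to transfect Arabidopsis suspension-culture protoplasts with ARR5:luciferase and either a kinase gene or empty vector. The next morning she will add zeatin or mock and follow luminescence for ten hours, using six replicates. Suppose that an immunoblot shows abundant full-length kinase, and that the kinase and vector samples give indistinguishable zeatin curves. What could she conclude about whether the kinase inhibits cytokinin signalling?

Model answer. A negative result often raises doubts about expression, but the blot answers those.

The weakness is that she seeks the loss of a response in a readout that has had all night to build up. Where most of a signal predates the stimulus or is independent of it, even abolishing the response scarcely changes the total.

Here, overnight incubation raises basal light and conceals most induction, probably because luciferase accumulates. Matching curves are therefore expected whether the kinase is inert or a strong inhibitor. She could conclude nothing about inhibition, and risks discarding a real regulator.

She should repeat the experiment with readings starting about six hours after transfection, adding 1 µM trans-zeatin or mock an hour later. Because the reporter alone responds weakly even then, she should co-express the B-type regulator ARR2, using 1 µg plasmid with 3 µg reporter per 200,000 cells. The response is the zeatin area minus the mock area. If ARR2 gives a large response that the known inhibitor ARR22 blocks, and the kinase leaves it intact, she has evidence against strong inhibition.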